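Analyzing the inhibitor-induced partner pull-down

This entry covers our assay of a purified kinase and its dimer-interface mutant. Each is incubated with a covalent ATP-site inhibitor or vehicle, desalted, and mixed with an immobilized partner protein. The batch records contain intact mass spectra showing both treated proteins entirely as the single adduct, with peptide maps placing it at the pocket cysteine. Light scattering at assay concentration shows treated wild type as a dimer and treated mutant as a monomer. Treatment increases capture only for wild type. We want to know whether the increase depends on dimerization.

A drug-induced signal depends on how much of the protein carries drug. With reversible inhibitors below saturation, an interface mutation can lower affinity and imitate a need for dimers, so each compound's binding must be measured. Here both proteins are fully and covalently occupied, and the direct comparison is valid.

1. File the mass spectra with the gels, because they establish equal occupancy. No affinity titration or higher dose is needed, since neither could change the conclusion that every pocket is filled.

2. Subtract the empty-bead signal and divide each captured band by its input. This removes nonspecific sticking and loading differences.

3. Calculate treated minus vehicle for each protein across independent replicates. Plot both on one scale, because normalizing each to its own maximum would hide the loss.

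4. Include the light-scattering traces, since they show that the mutant remains monomeric with inhibitor attached.

5. Report that the lost increase supports dimer dependence for this inhibitor. The mutant retains the drug and lacks the dimer, as that interpretation requires.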